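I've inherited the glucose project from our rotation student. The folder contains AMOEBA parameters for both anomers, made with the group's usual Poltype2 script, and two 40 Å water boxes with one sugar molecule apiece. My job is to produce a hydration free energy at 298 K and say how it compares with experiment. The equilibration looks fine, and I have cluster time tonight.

Before submitting, I should check whether our script shrank the hydroxyl oxygen quadrupoles to 0.6 or 0.7. That convention comes from small alcohols. In glucose it weakens every hydroxyl's hydrogen bonding, leaving hydration about 4–6 kcal/mol less negative than the usual reference, itself uncertain. Longer runs won't help.

I'll compare against the unscaled gas-phase values and divide every component of each reduced quadrupole by the factor used, adding no hydrogen scaling. I'll label the files for use below about 0.5 mol/kg, since full quadrupoles worsen diffusion in concentrated solutions.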